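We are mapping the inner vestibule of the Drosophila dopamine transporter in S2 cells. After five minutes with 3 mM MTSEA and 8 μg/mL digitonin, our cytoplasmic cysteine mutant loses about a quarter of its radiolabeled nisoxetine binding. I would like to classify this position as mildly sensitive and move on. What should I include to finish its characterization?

The essential addition is a digitonin titration. Your measured loss equals the share of transporters modified multiplied by the fractional loss per modified transporter. Even millimolar MTSEA may reach a cytoplasmic site poorly in lightly permeabilized cells, making a position where modification abolishes binding look mild.

Lay out a plate with digitonin increasing down the rows, from none to past 25 μg/mL, and MTSEA increasing across the columns, from 1 μM to 5 mM. Give every row a reagent-free control. Treat for five minutes, wash, and measure binding, subtracting the signal left with excess unlabeled inhibitor. Express each row relative to its own control.

Adopt the first row that achieves maximal inhibition while its control retains substantial specific binding. A dose that works in mammalian cells may not suit insect cells, so extend the series if inhibition is still growing. Then confirm that the parent lacking this cysteine reacts far more slowly there.

Call the position mildly sensitive only if the loss stays small at a plateau along both axes.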